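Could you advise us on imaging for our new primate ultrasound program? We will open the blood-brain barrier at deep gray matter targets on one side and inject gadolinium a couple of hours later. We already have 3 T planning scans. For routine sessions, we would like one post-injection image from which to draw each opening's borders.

Build your protocol around T1-SPACE (T1-weighted 3D variable-flip-angle turbo spin echo), using TR around 700 ms and TE around 6.4 ms. Align it with the planning scan and contour the enhancing tissue.

You face two obstacles. Strong tissue contrast obscures subtle openings on MPRAGE, and gadolinium inside vessels resembles leakage. FLASH addresses only the first, while SPACE tackles the second too by attenuating moving blood.

The evidence is thin and reports differ. During setup, collect gradient echo as well, in alternating order, and compare how clearly the target stands out from its mirror region.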